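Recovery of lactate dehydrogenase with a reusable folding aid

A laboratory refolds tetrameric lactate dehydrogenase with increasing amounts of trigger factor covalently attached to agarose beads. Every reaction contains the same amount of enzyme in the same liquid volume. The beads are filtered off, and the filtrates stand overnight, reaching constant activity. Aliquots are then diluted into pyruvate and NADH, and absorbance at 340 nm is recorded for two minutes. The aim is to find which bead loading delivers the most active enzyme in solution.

The choice of rate depends on what enters the cuvette. When a soluble, reversibly binding chaperone accompanies an oligomeric enzyme into the assay, it can keep rebinding nearly folded subunits and delay their assembly. Initial rates then underestimate yield, increasingly so at higher chaperone concentrations. Such samples must be followed beyond the lag, sometimes for well over ten minutes, and measured at their steepest linear segment.

In this preparation, the chaperone leaves with the beads. Any subunits still bound leave with it, while those in solution have had the night to assemble. Nothing remains to compete with assembly in the assay, and ordinary initial rates are appropriate.

1. Prepare a native reference at the enzyme concentration originally put into the refolding reactions. Hold it in the same buffer for the same time.
2. Bring the assay mixture to a fixed temperature, and measure a blank without enzyme.
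3. Dilute each filtrate and the reference identically, mix, and begin recording immediately.
4. Fit the initial straight portion of each trace, before roughly a tenth of the limiting substrate has been consumed. If this portion is too brief to fit, repeat the set with less enzyme.
5. Calculate recovery (%) = 100 × (initial sample slope − blank slope)/(initial native slope − blank slope). Absorbance falls in this assay, so use the same sign convention throughout.
6. Average independent refolding reactions, and plot recovery with its spread against bead loading. Choose the loading with the highest recovery, or the smallest of several that are indistinguishable.

Longer recordings offer no advantage here, since the traces would merely flatten as substrate ran down. The result measures active enzyme delivered to the filtrate, which is the quantity sought. A low value at high bead loading is therefore a real loss of usable product, although activity alone cannot distinguish protein retained on the beads from protein that misfolded.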